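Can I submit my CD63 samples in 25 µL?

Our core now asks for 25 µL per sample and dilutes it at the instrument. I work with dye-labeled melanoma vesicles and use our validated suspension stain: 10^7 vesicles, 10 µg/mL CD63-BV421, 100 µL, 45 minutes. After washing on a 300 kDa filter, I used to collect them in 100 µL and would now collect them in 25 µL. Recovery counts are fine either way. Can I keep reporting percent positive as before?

Yes, you can carry on with your existing assay.

Volume causes trouble for CD63 during the antibody incubation. If you put those 10^7 vesicles into a 25 µL staining reaction at the same concentration, you could see something like a quarter as many positives, and doubling the antibody might not fix it. CD81 and CD9 could look normal throughout. That change would call for testing volume and vesicle input marker by marker.

Your 25 µL comes after the wash. The antibody has already bound under your validated conditions, and the free antibody has gone, so the collection volume has no bearing on how fully the vesicles were stained. You do not need a new titration.

Here is the routine I would follow.

1. Combine 10^7 vesicles with 1,000 ng of CD63 antibody in a final 100 µL, which gives your usual 10 µg/mL. Prepare an isotype tube at that concentration and an antibody-only tube alongside it.
2. Keep them mixing at room temperature for 45 minutes, protected from light.
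3. Remove the free antibody on your 300 kDa filters and collect every sample and control in 25 µL.
4. Tell the core the vesicle concentration, so that they can dilute to your normal running concentration.
5. Have them trigger on the vesicle dye and hold aborted events under 5%. As on any run, a short dilution series should give proportionally falling counts.
6. Set the positive gate with the isotype. Confirm that positive events are rare in the antibody-only tube and vanish when a stained aliquot is treated with detergent.
7. Divide the CD63-positive vesicle events by all vesicle events and multiply by 100.

List the staining and collection volumes separately in your methods so that anyone repeating the work uses the right one. Your new percentages can go in the same table as your earlier ones.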